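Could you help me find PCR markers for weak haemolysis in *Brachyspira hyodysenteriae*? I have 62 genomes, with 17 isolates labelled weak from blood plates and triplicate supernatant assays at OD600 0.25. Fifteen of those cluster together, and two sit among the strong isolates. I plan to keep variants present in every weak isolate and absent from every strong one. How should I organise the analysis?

Secure the labels before filtering. Some strains look weak in both your tests but reach full activity in denser culture. They can carry the variants typical of strong isolates, so just one could make your filter discard a useful marker.

First, regrow the two outliers alongside a cluster member, a strong reference and a known weak control. Harvest independent cultures at OD600 0.25 and 0.55, within about 0.05, and repeat your assay, diluting any saturated supernatants. The higher density is not a validated threshold, so go later if activity is still increasing.

Compare each isolate with the reference at each density, correcting for multiple comparisons and considering control variation. Keep the weak label only where a clear gap persists at both. Anything that catches up becomes strong, flagged as density dependent. Then test the remaining candidates, which are unresolved until you do. Never relabel from the tree, since that makes the association circular and could hide independent origins.

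Finally, run your filter with and without flagged isolates. If all confirmed weak isolates share one lineage, your markers may simply identify ancestry.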